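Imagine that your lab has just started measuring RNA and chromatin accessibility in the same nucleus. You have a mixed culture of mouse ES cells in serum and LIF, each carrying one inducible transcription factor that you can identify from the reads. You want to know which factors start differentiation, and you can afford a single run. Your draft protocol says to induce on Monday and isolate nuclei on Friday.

Move that isolation to Tuesday, about 24 hours after induction. Friday feels sensible because LIF resists differentiation, but a powerful factor has already redirected transcription within a day. From then on, its cells divide less and die more, while their undifferentiated neighbors carry on doubling. This happens in the dish, so adding a chromatin readout cannot rescue you.

Let's do the arithmetic. Relative representation falls roughly as exp(−Δr × t), where Δr is the net growth deficit and t is time. Lose one doubling a day, and you keep half your representation on Tuesday but only a sixteenth on Friday. The nuclei you most wanted have become the hardest to find.

The evidence for this timing is narrow, and it concerns RNA, so call your hits from the RNA and check your own cells first. Induce a few known strong and weak factors separately. Measure markers, cell numbers, and death at 12, 24, 48, and 72 hours, then take the earliest clear response. Expect to see lineage programs just beginning, well short of mature cell types.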